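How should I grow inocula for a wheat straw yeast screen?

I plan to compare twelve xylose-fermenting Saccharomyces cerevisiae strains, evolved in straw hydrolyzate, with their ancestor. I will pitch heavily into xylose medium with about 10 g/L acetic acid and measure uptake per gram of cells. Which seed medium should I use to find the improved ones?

Best answer: Use two, one with glucose and one with xylose. Among adapted Scheffersomyces stipitis pitched densely into defined xylose medium with 5–15 g/L acetic acid, those seeds pick different winners, and either alone can miss roughly half of the improved strains. Your species may behave differently, but this is the design to start with.

Rank each strain against the ancestor grown on the same sugar, and check whether the two orders agree. Then take the winners from both into your straw hydrolyzate and make the final choice there.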